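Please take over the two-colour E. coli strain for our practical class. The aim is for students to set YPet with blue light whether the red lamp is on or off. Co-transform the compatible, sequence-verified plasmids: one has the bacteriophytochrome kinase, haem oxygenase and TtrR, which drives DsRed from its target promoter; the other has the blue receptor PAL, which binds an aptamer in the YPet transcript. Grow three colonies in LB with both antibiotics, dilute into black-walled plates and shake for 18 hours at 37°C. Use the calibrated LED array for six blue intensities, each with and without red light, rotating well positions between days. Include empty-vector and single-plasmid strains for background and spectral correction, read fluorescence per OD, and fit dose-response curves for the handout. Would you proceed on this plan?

The quantity that matters is YPet per cell, so the question is whether red light can alter it anywhere between photon absorption and the plate reader. PAL senses light through a flavin, which absorbs blue and essentially no red. It then acts on an RNA aptamer, whereas TtrR acts on a separate DNA promoter, so there is no evident route for red light to control the YPet transcript directly.

Crosstalk in the other direction is plausible. Bacteriophytochromes have a secondary absorption band in the violet and blue, so the blue LEDs may partly switch the kinase and shift DsRed. That would matter if the class needed two fully independent outputs. However, the aim concerns only YPet, and any blue effect on DsRed will appear in the series without red light.

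Once transcribed, the YPet message competes for ribosomes with the DsRed message, so red light could alter yield or growth indirectly. Haem oxygenase adds a metabolic cost, but it is present under both lamp conditions. The paired blue curves and OD readings measure the net effect in the very strain that students will use.

The finished protein must then mature and survive. Oxygen limitation in dense cultures could leave some YPet dark, and strong blue light could bleach some, but shaking limits the first and both should be similar at matched blue doses. At readout, immature green forms of DsRed could leak into the YPet channel and mimic a red response. The single-plasmid strains provide the correction for this, and 18 hours allows considerable maturation. Black walls and rotated positions address stray light and uneven heating.

The plan should go ahead as written. The main remaining risk is a modest shift in YPet from expression burden, which the existing comparison would reveal before the handout is prepared. Confidence is fairly high that the design tests the stated aim, and moderately high that the two curves will agree closely enough for teaching.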